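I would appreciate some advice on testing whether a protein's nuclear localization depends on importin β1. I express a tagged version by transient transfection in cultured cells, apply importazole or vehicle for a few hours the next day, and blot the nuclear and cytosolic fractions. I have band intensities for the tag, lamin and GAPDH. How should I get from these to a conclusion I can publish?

Build your case on whether the nucleus loses proportionally more than the cell does overall. The drug can reduce levels of transfected proteins within three hours while stable loading markers look unchanged. Even a real block may give you a roughly halved nuclear band beside a slightly weaker cytosolic one.

First, add a protein that stays outside the nucleus, matching your tag and promoter, and put it through both treatments. Its cytosolic band reports the general loss, while its nuclear band defines background.

Next, verify fraction purity and normalize nuclear tag to lamin and cytosolic tag to GAPDH. Work out the proportion retained under drug in each fraction, then divide the nuclear proportion by the cytosolic one. Values consistently below one over three or more independent experiments support dependence, provided the control lacks similar nuclear loss. Distrust values from bands near background.

Finally, run whole lysates for both constructs. Findings differ among labs, and your two proteins may respond differently. If totals plunge, check viability and shorten the treatment or lower the dose.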